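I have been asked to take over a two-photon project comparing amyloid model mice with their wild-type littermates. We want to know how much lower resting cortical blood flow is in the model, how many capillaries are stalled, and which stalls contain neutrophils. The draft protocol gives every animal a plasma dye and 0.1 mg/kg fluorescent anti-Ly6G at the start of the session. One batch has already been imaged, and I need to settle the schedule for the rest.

My first thought is that an injection shared by both groups should cancel. But that requires both to respond alike. Even this non-depleting dose can raise flow in amyloid mice, probably by weakening neutrophil adhesion, while wild-types have few stalls to release and appear unaffected. I could be comparing controls with partly rescued animals. Finding some labelled cells still stuck would not tell me how many had let go.

The low-dose evidence is thin, the mechanism is inferred, and results differ between labs, so I need to check this in our colony. Here is my schedule.

1. I will record resting flow with plasma dye alone and report that comparison as the model's deficit. This change matters most.
2. I will count baseline stalls as stationary shadows in the plasma. The antibody goes in last, to identify cells, and I will note that later stall counts and durations may be too low.
3. In both genotypes, I will follow the same regions from before injection through our usual imaging period. Other mice will get vehicle or isotype, so I can separate drift from an antibody response and test the genotype-by-treatment interaction.
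4. For the finished batch, I will use that calibration, in age-matched mice, to get the antibody-evoked fractional rises, a in the model and w in controls. If the batch's fractional deficit is d, its untreated deficit is about 1 − (1 − d)(1 + w)/(1 + a). I will propagate all three uncertainties and compare the answer with the calibration animals' baseline deficit.
5. If I cannot calibrate, I will describe that batch's result as the deficit after anti-Ly6G, probably an underestimate. I will not borrow someone else's factor or scale down from a high dose, because the response need not be proportional.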